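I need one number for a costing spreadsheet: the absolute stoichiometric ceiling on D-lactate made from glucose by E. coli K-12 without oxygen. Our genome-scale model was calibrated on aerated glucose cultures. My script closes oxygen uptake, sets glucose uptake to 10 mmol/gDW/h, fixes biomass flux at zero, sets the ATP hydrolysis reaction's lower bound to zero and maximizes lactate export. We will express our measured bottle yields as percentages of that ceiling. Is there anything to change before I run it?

You can run it as written. An aerobic calibration causes trouble when its ATP maintenance terms are used to predict anaerobic growth. Together they come to about 70 mmol/gDW/h in rapidly growing aerobic cells, against a nearly constant 20 or so during fermentation. Carrying them over then depresses predicted growth and exaggerates product formation.

Your script uses neither term. Zero biomass flux removes the growth-associated charge, and the zero lower bound removes the non-growth-associated requirement. Refitting would leave your answer unchanged.

1. Leave the upper bound on ATP hydrolysis open, so that ATP from glycolysis can be turned over.
2. Confirm that glucose is the only carbon input.
3. Maximize lactate export and divide by glucose uptake.
4. Check the answer by hand. The ceiling should be two moles of lactate per mole of glucose, or one gram of lactic acid per gram.
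5. Divide your bottle yields by that value.

Reports on the maintenance gap are mixed, so check it against your own anaerobic rates if you later simulate growing cells.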